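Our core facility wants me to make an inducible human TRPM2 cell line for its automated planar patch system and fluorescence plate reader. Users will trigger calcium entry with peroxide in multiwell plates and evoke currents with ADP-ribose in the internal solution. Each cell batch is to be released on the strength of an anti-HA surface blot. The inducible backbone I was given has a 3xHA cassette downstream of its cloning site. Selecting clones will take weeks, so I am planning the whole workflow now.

The decision that matters most is where translation stops. If I fuse the whole cassette to the C-terminus, human TRPM2 will lose almost all of its peroxide response and a large part of its ADP-ribose current. It will still travel to the surface, so bad batches would pass our release blot. The tag probably interferes with the NUDT9H gating domain, and changing instruments cannot repair that. One HA followed at once by a stop preserves most function, so that is what I will build.

1. I will design a reverse primer that drops the native stop and adds a short in-frame junction, one HA copy and a new stop, all ahead of the cloning site.
2. I will sequence the end of the insert to verify the frame and see that the backbone's cassette sits after my stop.
3. Before selecting clones, I will prepare transient single-HA, untagged and mock transfections and induce them identically.
4. On the plate reader, I will compare their Fura-2 ratio changes after adding 10 mM H2O2.
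5. On the planar system, I will test 0.2 and 0.6 mM ADP-ribose with internal free calcium fixed at 1 µM. For each cell, I will calculate current density as peak current divided by capacitance, in pA/pF.
6. I will biotinylate the cells and find out whether the lone epitope is detectable, as this has been shown only with three. A dim band calls for better antibody conditions or heavier loading. Restoring the repeats would restore the defect.

I cannot promise users wild-type behavior, because little electrophysiology backs the single-copy design. My untagged control will show how close it comes. If surface protein is present but responses remain weak, I will suspect the tag before proceeding. I will also ask that batch release include a functional test.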